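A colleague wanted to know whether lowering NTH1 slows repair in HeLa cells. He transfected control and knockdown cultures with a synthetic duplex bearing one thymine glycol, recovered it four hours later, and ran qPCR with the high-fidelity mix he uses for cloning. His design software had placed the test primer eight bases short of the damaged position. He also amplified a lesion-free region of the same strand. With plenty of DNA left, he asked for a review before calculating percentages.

Thymine glycol is only a partial barrier to polymerase, so the test signal includes molecules that were never repaired. With a primer ending well before the lesion, expect that background to mimic several percent repair, which could obscure low activity in the knockdown.

He should repeat the qPCR with two changes. The primer should cover the lesion with an A and extend exactly one base further, pairing with the lesion's 5′ neighbor. The enzyme must be non-proofreading Taq. Although the overlap looks as if it would bridge the damage, it typically separates damaged from intact DNA by five or six cycles. His cloning mix would leave only about one.

The best endpoint may vary with sequence, so he should check −1 through +2 (the lesion being 0) on pure templates. He should also confirm that the complementary strand cannot amplify.

He can then normalize to his reference region and an undamaged control, calculate f = 2^(−ΔΔCt), and report (f − b)/(1 − b), where b is the apparent repair of untreated damaged substrate.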